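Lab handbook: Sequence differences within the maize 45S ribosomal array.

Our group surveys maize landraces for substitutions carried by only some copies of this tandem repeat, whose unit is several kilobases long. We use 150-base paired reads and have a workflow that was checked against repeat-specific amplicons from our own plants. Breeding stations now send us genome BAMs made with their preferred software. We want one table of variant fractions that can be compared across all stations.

Remap every incoming dataset to the whole genome with our validated pipeline before extracting any repeat reads. The first alignment decides which reads count as belonging to the array, and aligning them to one unit afterward does not undo that decision.

1. Read the BAM headers. Accept an alignment only if the aligner, version, options, and reference are identical to ours. Software sold as equivalent does not qualify, because near ties between similar sequences may be resolved differently.

2. Otherwise, obtain raw reads, or group the entire BAM by read name and convert it to paired FASTQ. Converting only the array would leave behind repeat reads placed elsewhere.

3. Map everything with our pipeline. The whole genome is needed so that reads from similar fragments have somewhere else to go. Waive this for a station only if a subset processed both ways gives matching calls.

4. Extract within strict array boundaries and keep multimapping reads. Wide windows admit foreign reads, while a mapping quality filter discards real ones.

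5. Check whether the reference includes a unit subtype that some landraces lack, since it could attract unrelated reads in those plants. If so, validate separate regions for carriers and noncarriers, because excluding it for everyone would harm carriers' calls.

6. Realign to one unit and call variants down to about 1%. Align the reference copies with each other and flag differing positions as possible artifacts. The calls cannot show which copy carries a variant.

7. Compare a subset with amplicons, separately by station and subtype, using F1 = 2TP/(2TP + FP + FN). TP counts shared calls, FP counts calls absent from the amplicons, and FN counts missed amplicon variants. This check matters because the evidence behind these steps is limited and comes from human LPA, whose accuracy figures do not apply to maize.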